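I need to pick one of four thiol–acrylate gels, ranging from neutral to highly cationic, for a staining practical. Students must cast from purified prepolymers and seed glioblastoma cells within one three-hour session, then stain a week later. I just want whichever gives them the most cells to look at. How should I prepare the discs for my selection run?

Ranking freshly cast materials can flatter one that merely withstands a side effect of preparation. With these gels, a brief rinse leaves colonization suppressed, probably by residues, and high charge masks that. Anyone asking whether cells need charge should compare against gels dialyzed for several days, where neutral ones can catch up.

Your students, though, must seed in the session in which they cast. The suppression may well occur, but it will be there in class too, and a formulation that does well only after days of cleaning is no use to them. Why the winner wins can't change your choice.

So follow the class timetable. Cast, wash three times in sterile PBS, equilibrate in medium for an hour at 37°C and seed. Count live cells on day 7 and take the best.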